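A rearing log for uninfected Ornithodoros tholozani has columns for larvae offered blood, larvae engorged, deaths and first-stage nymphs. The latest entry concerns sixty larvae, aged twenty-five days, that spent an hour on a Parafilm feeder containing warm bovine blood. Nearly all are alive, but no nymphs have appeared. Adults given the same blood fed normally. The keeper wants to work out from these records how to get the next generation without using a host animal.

Start with how a nymph enters the log. A larva must engorge and then moult, so the expected count is N × E × M. Here N is the number exposed, E is the fraction of them that engorge, and M is the fraction of engorged larvae that moult.

Engorgement in turn requires access to blood. On a feeder, access depends on attaching through the film, and these larvae appear too small to do that readily. With E near zero, neither more larvae nor better moulting conditions will help much. Well-fed adults show only that larger ticks can cross the barrier.

It follows that the barrier should be removed. This is useful only if larvae can live and feed while lying in blood, and larvae of this species can. The exact settings come from practice.

1. Keep larvae in the dark, at 25°C and 80% relative humidity, until 14–32 days have passed since hatching.
2. Provide access by immersing five in 100 µL of heparinized bovine blood in a 1.5 mL conical microcentrifuge tube. The blood should be a week old or less and PCR-negative for Borrelia.
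3. Allow them to feed overnight in a water bath set to 35°C.
4. End the exposure by removing the blood, washing three times with phosphate-buffered saline, and drying on tissue. Calculate E and mortality, both over N.
5. Isolate each fed larva in a tube whose two lid holes are covered internally with breathable tape. Return it to the conditions in step 1, and obtain M as the moults occur.
6. Give the remaining unfed larvae another opportunity after seven days.

This reasoning does not supply the best immersion time or the size of the gain over membranes, and neither is established. Record the hours for a few initial tubes, and increase N only after they yield nymphs.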